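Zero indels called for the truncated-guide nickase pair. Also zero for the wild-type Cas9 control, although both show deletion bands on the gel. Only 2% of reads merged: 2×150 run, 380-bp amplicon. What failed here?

The read merging failed, and your editing probably worked. Two 150-base reads cover only 300 bp of a 380-bp amplicon, leaving an 80-bp gap. Only molecules shortened by roughly 90 bp or more can overlap enough to merge, so your 2% is probably primer dimers, nonspecific products or large deletions that the caller discarded. The zero in your wild-type control fits that.

Check where the cut sites fall. If they're at least 20 to 30 bases inside either read, align the unmerged pairs with BWA-MEM and inspect them in IGV, or run CRISPResso2 on that read alone. If they're central, they sit in the gap and small indels are unrecoverable. You may find larger deletion junctions, but those won't give you an overall editing rate.

The simplest fix is to resequence the same library at 2×250, giving 120 bp of overlap. If you're limited to 2×150, reamplify a 230 to 260 bp product, accepting that deletions reaching a primer site will be lost. Either way, set the quantification window to span both nicks and include untreated cells.

For an answer meanwhile, Sanger sequence the existing products and use ICE or DECODR. Shorter molecules amplify preferentially, so expect both the gel and the sequencing to overstate large deletions somewhat.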